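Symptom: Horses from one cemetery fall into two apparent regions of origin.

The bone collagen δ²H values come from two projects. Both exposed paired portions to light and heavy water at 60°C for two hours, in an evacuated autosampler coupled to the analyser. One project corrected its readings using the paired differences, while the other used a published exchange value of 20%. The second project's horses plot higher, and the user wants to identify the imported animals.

Recalculate both datasets with measured fractions before assigning origins. Use f = aliquot difference / (α × water difference), with one stated fractionation factor α. The corrected value is [δtotal − f(α(δwater + 1000) − 1000)] / (1 − f).

Under these online conditions, collagen exchanges about 6% of its hydrogen (roughly 5–10%). Figures near 20% are mostly offline values, possibly raised by re-adsorbed moisture. Applying them can shift results by tens of per mil and create false imports. Experience varies between laboratories, so inspect your own fractions, then see whether the two groups persist.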